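A fraction can grow because its bottom shrinks, and a treatment that reaches your reference can therefore manufacture a success.

Yeast geneticists measure DNA repair by dividing colonies from a cut plasmid by colonies from an intact one. In mutants short of the helicase Pif1, an intact control carrying telomere repeats can itself fail, probably because the repeats hinder its upkeep. A low control count makes repair look better than it is.

Or take cells treated with the kinase inhibitor CHIR99021. You might divide the phosphorylated form of its target by the total amount. But the drug can reduce that total, for reasons nobody knows, and the ratio then climbs with no additional phosphorylated protein. In both cases, the supposed yardstick responds to the experiment.

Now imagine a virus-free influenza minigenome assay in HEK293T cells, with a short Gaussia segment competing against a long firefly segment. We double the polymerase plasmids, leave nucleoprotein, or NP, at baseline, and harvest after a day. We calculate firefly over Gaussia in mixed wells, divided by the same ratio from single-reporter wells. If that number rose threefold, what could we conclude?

Look for the counterpart of the control colonies and the total kinase. Firefly alone sits in our denominator, and those wells got extra polymerase too. If they dimmed, we could announce a rescue while making less firefly everywhere. We could conclude only that the relative balance had shifted.

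And in this system, polymerase without NP can indeed reduce raw expression, hitting the long reporter hardest. Probably NP becomes inadequate, although that hasn't been proved. Recovery has been seen only with polymerase and NP increased together. So add that condition, and NP alone, keeping total DNA equal. Divide each of the four raw readings by its own baseline, and say "rescue" only when firefly has increased in the wells containing both reporters.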